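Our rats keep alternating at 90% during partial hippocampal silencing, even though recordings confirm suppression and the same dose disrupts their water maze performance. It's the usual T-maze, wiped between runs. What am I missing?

Most likely your rats can solve this T-maze without much hippocampus. The water maze demands a precise location from varying starts, whereas alternation can be done by heading in the opposite direction or avoiding the arm that smells, looks or feels like the one just visited. Wiping only reduces the smell. Given your recordings and water maze deficit, I wouldn't raise the dose.

The other strong possibility is that the memory demand is low enough for the spared tissue to cope. Continuous alternation with no delay can survive even complete hippocampal lesions, and well-trained rats on discrete trials with a few seconds' gap may need very little working circuitry. Also check that these sessions fall within the period when you have confirmed suppression.

First make the arm cues unreliable. Use a symmetrical cross maze blocked to form a T, with prominent room landmarks. After a forced sample run, lift the rat out and rotate the maze 90 or 180 degrees, varying angle and direction so there is no rule to learn. Reset the block, start from the same place in the room, and reward the unvisited room location. Expect controls to dip at first, so give at least four drug-free sessions and check that they are well above chance. Then compare silencing and control on standard and rotated sessions, matching delay and handling. A deficit won't prove landmark use, since heading remains available and rotation may simply be harder.

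Try delay in the meantime, because it needs no building. Give a forced sample run, hold the rat in a cage, then allow a free choice, mixing delays of about 10 and 60 seconds over 12 trials. Run around four sessions each of silencing and control in the same rats, counterbalanced. A deficit that appears at the longer delay points to memory load.

Body turns are unlikely if you pick the rats up between runs. If you suspect them, start some choice runs from the opposite stem, rewarding the unvisited place. A rat alternating turns will fall below chance on those trials. Probe under both treatments, since rats may switch strategy only when silenced.

For the real experiment, include standard and rotated conditions, with a delay that holds controls near 80%. Put inaccessible food under every well and keep the handler blind to treatment. If they still do well, move to an eight-arm radial maze with a delay after four choices, which is more sensitive to partial loss.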